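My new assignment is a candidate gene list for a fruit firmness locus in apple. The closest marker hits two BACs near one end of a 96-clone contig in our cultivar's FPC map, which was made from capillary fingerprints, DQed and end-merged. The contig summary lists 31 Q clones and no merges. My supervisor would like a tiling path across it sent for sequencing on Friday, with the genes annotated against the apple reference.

A tiling path ordered today could fill my list with genes from the wrong chromosome. The questionable (Q) fraction is 31/96, or 32%, well beyond the rough 20% warning level for chimerism. The absence of merges doesn't reassure me, because unrelated regions sharing many bands can join in the original stringent build. The DQer just retries more strictly, and such joins often persist even at 1e-60.

Still, I can't cut on that number alone. I'll first end-sequence clones along the whole contig, including both marker hits. After repeat masking, I'll accept unique, properly oriented pairs within about twice our mean insert length. If at least two clones land on the firmness chromosome and at least two on another, the contig is chimeric. Widely separated clusters on one chromosome matter too, whereas a single outlier only needs removing. If necessary, I'll split at the anchors and tile just the piece carrying my marker.

The Q warning has a mixed record elsewhere, so I'll compare a few other high-Q contigs with random low-Q ones before relying on it for further loci.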